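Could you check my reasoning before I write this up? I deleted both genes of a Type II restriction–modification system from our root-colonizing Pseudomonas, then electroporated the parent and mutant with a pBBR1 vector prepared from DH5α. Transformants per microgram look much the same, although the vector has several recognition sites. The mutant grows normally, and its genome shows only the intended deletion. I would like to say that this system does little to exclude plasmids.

So far, you can say only that net transformation was unchanged. Losing the methyltransferase can derepress a methylation-dependent nuclease, which may attack your Dcm-methylated vector. One strong barrier would then replace another without further mutation or poor growth. Nobody knows how common this is, so test it.

1. Most importantly, inactivate just the endonuclease, preserving methylation.
2. Prepare the vector from DH5α, the parent and the two-gene mutant. Transform all three Pseudomonas strains with each preparation.
3. Using vector with unprotected sites, divide transformants per microgram in the endonuclease-only mutant by those in the parent. This is fold restriction. Calculate its interval from log efficiencies. Parent-derived vector should give about one.
4. Check whether the two-gene mutant strongly prefers its own vector to parent-derived vector, which would suggest a second barrier.
5. Express the methyltransferase in that mutant while growing competent cells, alongside an empty-vector control. Repression predicts better transformation with methylated DNA and no change with the mutant's own.

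Claim weak restriction only if the ratio for unprotected vector lies tightly around one.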